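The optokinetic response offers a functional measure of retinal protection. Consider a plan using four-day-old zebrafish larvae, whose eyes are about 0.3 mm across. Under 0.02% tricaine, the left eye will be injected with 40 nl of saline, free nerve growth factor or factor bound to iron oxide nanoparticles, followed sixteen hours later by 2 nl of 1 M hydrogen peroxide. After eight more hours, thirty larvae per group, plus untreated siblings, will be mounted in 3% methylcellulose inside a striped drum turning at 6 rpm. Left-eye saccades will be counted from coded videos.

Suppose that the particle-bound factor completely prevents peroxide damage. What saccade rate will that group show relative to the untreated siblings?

The saccade count depends on the dose entering the eye, staying there and leaving an organ that can still see and move. A sphere 0.3 mm across holds roughly 14 nl, and lens and retina occupy most of that. The first injection, at 40 nl, is therefore about three times the volume of the whole eye and many times the vitreous space. The fluid must either escape through the puncture or tear its way out, carrying most of the factor into the orbit or bath. Delivery into the globe is likely to detach the retina, displace the lens or rupture the wall, leaving an unknown fraction of the dose behind.

The puncture and particles alone are lesser concerns, since a fine needle delivering a nanolitre or two can leave a working eye. Residual tricaine should also have cleared during eight hours in fresh medium.

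The peroxide then enters an eye that is already injured and may leak again. Even complete protection against oxidation cannot restore its optics or reattach its retina. In the drum, that eye will supply little useful motion signal. Some left-eye saccades may nevertheless remain, because the intact right eye sees the stripes and can drive both eyes, provided that the left can still rotate. The final count thus includes movement that owes nothing to left retinal function.

The particle group will most likely show a saccade rate well below that of untreated siblings despite perfect peroxide protection, and may be indistinguishable from the other injected groups. No exact fraction can be predicted. The 40 nl figure should be checked and reduced to about 1 to 2 nl, with the concentration adjusted to supply the dose. Stimulation should be restricted to the left eye, and larvae given two small saline injections should define the rate expected with full protection.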